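# A co-transfected reporter can respond to the tRNA you are testing

Overexpressing a tRNA can raise the output of a co-transfected control, even one that nearly lacks the matching codon. In transiently transfected HEK293 cells, extra tRNA-Thr(UGU), a scarce threonine tRNA, raises codon-optimized GFP protein in a dose-dependent way and shifts its mRNA onto heavier polysomes, meaning more ribosomes per message. GFP protein rises with or without a co-transfected target gene. Yet this tRNA's anticodon, UGU, matches the codon ACA, and nearly all of the reporter's threonine codons are ACC, which standard decoding rules assign to another tRNA.

Neither codon optimization nor a count of matching codons can therefore establish that a reporter is neutral. Dividing your target's signal by a rising reporter understates an increase in the target by the reporter's own fold change. If both rise equally, a real effect disappears.

A possible reason for the rise is that threonine tRNAs limit GFP translation and the extra tRNA reads ACC through a modified uridine in its anticodon. A general increase in translation is also possible, since bulk polysomes rise too. In that case, changing the reporter's threonine codons would not remove the problem.

When measuring how a tRNA changes protein output:

- **Check the reporter.** Transfect it without the target, alongside either your highest dose of tRNA plasmid or an equal mass of empty vector, in independent replicates. Compare reporter signal per total protein. A reproducible difference means you cannot assume it is a neutral normalizer.
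- **Use a loading reference.** Total protein or a stable endogenous protein is a workable choice, though neither is guaranteed to be unaffected by the tRNA. These references do not correct for plasmid delivery, so average independent transfections.
- **Treat the reporter as another outcome.** Report target and reporter separately, each relative to its own level when empty vector replaces the tRNA plasmid.

Whether the effect extends to other reporters or GFP coding sequences, integrated constructs or other cells isn't established. Scarcity alone does not predict which tRNAs cause it: the proline tRNA, tRNA-Pro(AGG), is about as scarce in HEK293 cells and does not raise GFP. Normalizing to a reporter remains reasonable when neither the tRNA nor the target changes its output.

By default, expect codon-optimized GFP to rise with tRNA-Thr(UGU) in HEK293 cells, and do not divide by it. For untested combinations, use a loading reference until you have shown that the reporter stays flat.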